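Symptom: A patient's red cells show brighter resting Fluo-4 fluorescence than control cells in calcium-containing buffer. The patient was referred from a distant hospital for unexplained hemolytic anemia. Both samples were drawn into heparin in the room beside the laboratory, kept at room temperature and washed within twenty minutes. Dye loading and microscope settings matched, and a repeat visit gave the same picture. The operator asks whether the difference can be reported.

These cells were washed within twenty minutes of collection. Warm heparin raises resting calcium when blood spends a day or more in transit, depleting its fuel and growing leaky. Such journeys call for citrate-phosphate-dextrose-adenine tubes at 4°C, although laboratories' experience is mixed and you should check stored against fresh blood before shipping any.

Here there was no time for that deterioration. Keep the heparin protocol and report the higher signal relative to the control. Express it as relative fluorescence, because Fluo-4 alone does not give a concentration.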